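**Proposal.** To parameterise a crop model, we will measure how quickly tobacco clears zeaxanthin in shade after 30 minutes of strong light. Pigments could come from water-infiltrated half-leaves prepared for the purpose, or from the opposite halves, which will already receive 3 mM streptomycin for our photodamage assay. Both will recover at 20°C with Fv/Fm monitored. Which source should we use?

**Review.** Leaf age would ordinarily worry me, but paired halves remove that difference. My concern is borrowing drug-treated material to measure a supposedly untouched process. Blockers can reach beyond their advertised targets into connected machinery. High doses of a drug against the cell-cycle enzyme CDK4, for instance, make some proliferation proteins rebound, probably by inhibiting related enzymes.

Here the blocker is aimed at photosystem II repair and the bystander is zeaxanthin epoxidation. Your model would inherit too slow a rate, and exaggerate how long zeaxanthin lingers in the field.

Use the water-infiltrated halves. Streptomycin slows epoxidation even after stress mild enough to leave Fv/Fm matching controls. The effect appears indirect, so the epoxidase's nuclear gene is no protection. Freeze tissue before exposure, at its end, and through four hours at 10–20 µmol photons m⁻² s⁻¹, and fit the rate to those HPLC measurements alone.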